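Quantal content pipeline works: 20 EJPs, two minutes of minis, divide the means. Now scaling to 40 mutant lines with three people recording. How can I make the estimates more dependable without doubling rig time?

Spend the effort on controls and more larvae, because differences between animals, days and people usually outweigh sampling error within a recording. Keep your protocol, but take at most two muscles per larva and treat the larva as the replicate.

Split every line across all three people and several days, with genotypes coded. Have each person record a common control every session, using shared saline, since small calcium differences strongly affect release. Analyse log quantal content with day and operator in the model. Before starting, have everyone record the same control for a day to expose differences in technique.

Mini detection is the weakest measurement. A noisier rig misses small events, inflating quantal size and lowering quantal content. Run one detection script on everything, set a noise limit, and inspect amplitude histograms for truncation. Extend recordings only when you have fewer than about 100 minis.

Agree on acceptance criteria beforehand, such as resting potential of -60 mV or more negative, input resistance above 5 MΩ and both axons recruited. Correct EJPs for nonlinear summation, and report EJP and mini amplitudes alongside the ratio.

To save time, screen about five larvae per line, then retest the strongest candidates from fresh crosses. With 40 lines, expect about two chance hits at p < 0.05. Reserve voltage clamp for those that repeat. If a hyperexcitable line has enlarged minis, they may contain several vesicles, even in TTX, making quantal content look too low. For those lines only, lower calcium until about 80% of stimuli fail and take quantal size from the first peak of evoked amplitudes.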